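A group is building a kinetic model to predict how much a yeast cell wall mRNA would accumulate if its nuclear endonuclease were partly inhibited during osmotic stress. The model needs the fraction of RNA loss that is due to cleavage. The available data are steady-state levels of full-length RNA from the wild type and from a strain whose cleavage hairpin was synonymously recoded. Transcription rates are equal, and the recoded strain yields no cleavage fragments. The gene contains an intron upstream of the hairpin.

Steady-state abundance equals production divided by the sum of all loss rates, so a mutant isolates one rate only if it leaves the others unchanged.

In a simple first-order model, let s be production, c the cleavage rate constant, and k the constant for all other losses. The wild-type level is W = s/(k + c). Removing only cleavage gives D = s/k, so the desired fraction is 1 − W/D = c/(k + c).

Synonymous bases, however, can form a splice acceptor that adds spliceosome-mediated decay at rate j. The recoded level is then M = s/(k + j), and 1 − W/M = (c − j)/(k + c). Any positive j lowers the estimate, although cleavage is entirely absent. The model would therefore underpredict the response to inhibition. Since W and M cannot separate c from j, the procedure must supply an allele in which j is zero.

1. Avoid creating j. Examine the edit and its flanks for a pyrimidine, adenine and guanine in succession, especially after a branch point and pyrimidine-rich tract, and pick codons without that motif.
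2. Obtain D independently. Remove a few codons in frame from the hairpin tip and check protein function. Resolve any disagreement with M before fitting.
3. Seek the products of j. Amplify cDNA from upstream of the donor to downstream of the edit and native acceptors, ideally in a nuclear exosome mutant, and sequence surprises. Verify c = 0 by northern blot.
4. Remove j by disabling the donor. Added splicing predicts that M is below D, that the double mutant reaches D, and that donor loss alone changes little. A deletion-plus-donor strain controls for effects on native splicing and nuclear retention.
5. Calculate the fraction from an allele lacking new junctions. Either serves if both lack them and agree.
6. Repeat across stress levels and times, tracking full-length RNA and both sets of intermediates. Splicing-mediated decay can pause after salt shock, and the formulas hold only once levels settle.

Experimental support comes from one gene and establishes only the direction of bias, so j cannot be borrowed as a correction.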